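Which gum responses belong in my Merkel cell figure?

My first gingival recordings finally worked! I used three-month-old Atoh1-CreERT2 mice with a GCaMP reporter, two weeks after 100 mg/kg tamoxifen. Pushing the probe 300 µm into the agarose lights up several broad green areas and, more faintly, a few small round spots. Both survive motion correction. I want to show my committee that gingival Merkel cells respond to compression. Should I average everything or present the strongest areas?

Neither choice would support that claim yet, and picking the strongest areas could make matters worse. Non-Merkel cells in oral epithelium also respond to being squeezed, sometimes with bigger signals, and they can account for most of what Atoh1-CreERT2 labels. Surviving motion correction says nothing about cell type.

If you saved the tissue, stain it for GFP and keratin 8 and align it with your movies. Only individual responders positive for keratin 8 belong in a Merkel cell figure. Caption the others as labeled epithelial cells.

Also divide the area positive for both stains by the total GFP area. Few data exist on how this varies between crosses, so yours could be fine. If the fraction is low, though, change to VGLUT3-Cre rather than injecting more tamoxifen, and repeat the staining.

Even with that driver, gingiva needs care. Use only cells sitting in clusters, since roughly four in five scattered ones will lack keratin 8. Give each 9–12 µm cell body its own outline, subtract background, and plot its fluorescence change divided by baseline.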